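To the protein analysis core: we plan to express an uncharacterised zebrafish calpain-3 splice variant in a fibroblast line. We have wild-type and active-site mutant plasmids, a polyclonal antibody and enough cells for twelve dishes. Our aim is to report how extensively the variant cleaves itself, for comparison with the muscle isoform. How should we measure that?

Your aim requires assigning cuts to one enzyme inside a cell that has many. Fragments carry no record of what made them, and inactivating a protease leaves its own cleavage sites available to the rest.

If fibroblast enzymes cut your variant, counting every fragment will overstate autolysis. This is only a suspicion, but in melanoma cells the human variant hMp84 and its mutant give similar fragments and substantial intact protein, probably for this reason, although essentially only the wild type is harmful.

The mutation subtracts just self-cleavage, so allow for either an intact or a fragmented mutant. Send us empty vector, wild type and mutant harvested together, with attached and floating cells kept separate and parallel samples lysed directly in denaturing buffer. We will calculate fragment signal as a share of fragment plus full-length signal. An unchanged share would point to other proteases, and a partial fall to both routes. Attribute to your variant's activity only the cleavage that disappears in the mutant.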